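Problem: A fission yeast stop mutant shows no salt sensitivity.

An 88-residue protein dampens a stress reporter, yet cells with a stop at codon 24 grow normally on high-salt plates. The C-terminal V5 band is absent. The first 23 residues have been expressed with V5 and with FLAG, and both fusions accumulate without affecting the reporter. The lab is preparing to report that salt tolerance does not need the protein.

Possible cause: The mutant may retain an active peptide. At around twenty residues, a peptide can apparently do the whole protein's job and still be disabled by each of several tags. Two inactive fusions therefore do not prove the allele null, and their bands demonstrate only accumulation. The original blot cannot reveal a product that ends before V5. This failure is thinly documented, so test for it before assuming it.

Remedy:

1. Identify all in-frame starts and make an allele that yields no product from any of them, changing the RNA as little as possible.
2. Measure the normalized reporter in this null, wild type, an empty control and the exact stop mutant. Leaving the mutant's peptide untagged is essential.
3. Evaluate (null − mutant)/(null − wild type). Roughly zero supports inactivity, whereas roughly one or more indicates preserved function.
4. Disregard any fusion that behaves differently from its untagged counterpart.
5. Plate the null on high salt. If only the null is sensitive, check for rescue by the untagged fragment. If it grows normally, report dispensability under those conditions.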